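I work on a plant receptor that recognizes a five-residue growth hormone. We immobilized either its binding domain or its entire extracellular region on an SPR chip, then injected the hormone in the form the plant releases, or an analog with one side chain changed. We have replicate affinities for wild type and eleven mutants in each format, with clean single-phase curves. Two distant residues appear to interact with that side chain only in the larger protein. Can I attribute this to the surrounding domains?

Coupling is a property of the complete complex, so the ligand's identity matters. When a short labeled fragment substitutes for a longer partner, apparent domain effects may vanish on extending it, even without an affinity change. Such experiments need a longer peptide before interpretation. You injected the entire natural hormone without a tag, so go ahead with the standard analysis.

1. Collect four dissociation constants per residue and format: unmodified pair (Kw), receptor mutant (Kp), analog (Kl), and mutant with analog (Kpl).
2. Evaluate RT ln[(Kp × Kl)/(Kw × Kpl)]. Tell readers that a negative result means the combined changes impair binding beyond their sum.
3. Subtract the binding domain's result from that of the extracellular region.
4. Estimate errors from complete replicate cycles and combine them in quadrature. With errors near 0.1 kcal/mol per coupling, a difference should exceed roughly 0.2–0.3.

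If your two residues clearly pass, conclude that the surrounding domains change their coupling to that position of the native hormone.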